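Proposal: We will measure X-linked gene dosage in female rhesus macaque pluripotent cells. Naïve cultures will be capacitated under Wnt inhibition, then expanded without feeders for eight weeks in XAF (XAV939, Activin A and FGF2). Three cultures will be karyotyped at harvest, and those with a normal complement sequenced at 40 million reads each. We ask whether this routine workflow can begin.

Review: Most readers will worry that losing an X chromosome could distort dosage, but the harvest karyotypes cover that.

My concern is that the growth medium seems to have been chosen for its resemblance to the preceding step. Knowing that cells enter a state under some treatment tells us little about whether they stay there through repeated division. If they drift out, a count of chromosomes won't reveal it.

The state at risk is the silence of one X. In reset and capacitated female human cells, carrying Wnt inhibition forward in XAF fails to protect it. XIST disappears by about 50 days, although it persists in E8. That knowledge rests on one line and has no known mechanism, so for macaques it is only a suspicion. If it applies, X-linked expression would tend to read high, and a culture artefact could be reported as weak dosage compensation in the species.

Before sequencing, please bank one capacitated batch and divide the remainder between XAF and E8, the preferred medium for human cells. Confirm that E8 keeps this line pluripotent, since monkey cells may have different needs. At baseline, three weeks and harvest, count nuclei that lack both an XIST cloud and an H3K27me3 domain. Don't borrow XACT as a shortcut, because even in humans it can persist on a newly inactive X. Then expand as briefly as possible in whichever medium preserves both marks, and confirm silencing of your key genes by nascent RNA-FISH.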